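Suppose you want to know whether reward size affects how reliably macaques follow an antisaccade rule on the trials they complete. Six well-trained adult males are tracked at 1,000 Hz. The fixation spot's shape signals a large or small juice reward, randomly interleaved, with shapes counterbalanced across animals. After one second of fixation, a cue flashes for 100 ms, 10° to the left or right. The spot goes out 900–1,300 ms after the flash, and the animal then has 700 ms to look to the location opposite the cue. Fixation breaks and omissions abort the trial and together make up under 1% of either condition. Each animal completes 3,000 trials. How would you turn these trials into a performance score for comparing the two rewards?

Each animal supplies about 1,500 trials per reward, and almost all are completed. The natural score is the proportion of completed trials on which the first saccade after fixation offset goes to the location opposite the cue.

If that score gave the wrong answer about rule following, what would have caused it? My first suspect would be selective loss of trials. In a delayed task, reflexive glances at the cue count as fixation breaks, so a reward effect could hide among the aborts. But breaks and omissions together are under 1% in either condition, so they could matter only for a difference of about a percentage point or less, and the question explicitly concerns completed trials.

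A trade between speed and accuracy is the next candidate. In an immediate antisaccade task, a large reward could hasten responses into the period when the cue still captures the eyes, lowering accuracy without weakening the rule, although results on when that capture occurs differ between labs. Here the flash precedes the go signal by at least 900 ms. That transient pull should have faded, the animal has had ample time to plan, and 700 ms is a generous response window. I therefore see little reason to adjust for latency, and folding it into the score would mix vigor with rule following.

Reward might also change the precision of memory-guided saccades, so a tight landing window could mislabel sloppy but correctly directed movements. Scoring direction avoids that, with the alternatives 20° apart. Interleaving handles satiety and drift, while counterbalancing handles shape preferences. Accuracy may be near ceiling, but that would itself show that the rule is followed reliably under both rewards.

I would use the simple proportion correct, dividing first saccades into the opposite hemifield by all completed trials and counting corrected errors as errors. Compute it for each reward in each monkey, then report the six paired differences with their mean and confidence interval, keeping the animal as the unit of replication. I am confident that this score fits the question.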